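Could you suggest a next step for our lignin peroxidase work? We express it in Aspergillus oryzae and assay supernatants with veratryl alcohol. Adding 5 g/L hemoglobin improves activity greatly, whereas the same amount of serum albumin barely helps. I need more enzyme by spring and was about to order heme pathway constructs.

Hold that order, because albumin alone can falsely suggest heme limitation. For Aspergillus niger manganese peroxidase, even without the protease regulator prtT, heme-free soy or milk can match hemoglobin, while albumin gives little and hemin may give nothing.

Grow cultures with 5 g/L soy protein or 7.5 g/L skim milk, both autoclaved, beside plain medium and protein-matched, filtered hemoglobin. Assay daily for four days. If either matches hemoglobin, you need no added heme. Findings vary among labs, so also check fresh hemin, alone and with protein. Order the constructs only if it helps.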